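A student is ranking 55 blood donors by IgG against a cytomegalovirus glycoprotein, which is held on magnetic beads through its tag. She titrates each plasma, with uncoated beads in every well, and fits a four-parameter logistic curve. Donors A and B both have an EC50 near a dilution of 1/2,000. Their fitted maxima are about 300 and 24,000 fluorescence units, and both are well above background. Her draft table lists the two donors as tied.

The eightyfold gap between the maxima is the telling detail, because it shows that these donors do not share a ceiling.

**Question 1. Does the tie establish similar antibody levels?**

It does not. EC50 is measured halfway up each donor's own curve, so multiplying every reading by eighty leaves it unchanged. It therefore flatters donor A. Even a flat stretch of curve can reflect antibody level when its height varies between people.

**Question 2. What should her table contain instead?**

After overlaying all the unscaled curves to confirm the spread, she should subtract the uncoated-bead readings and integrate each curve over one common log-dilution interval. Beside this area she should list log(coated-bead signal / uncoated-bead signal) at a reproducible, near-maximal dilution such as 1/100. Both retain height.

**Question 3. How can she justify the new order?**

Support across platforms is limited, so she should compare each score with an independent quantitative assay by Spearman correlation and plot the pairs. Strong donors bunched at one ceiling need further dilution. Agreement justifies a ranking, but it does not mean that B has eighty times as much antibody.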